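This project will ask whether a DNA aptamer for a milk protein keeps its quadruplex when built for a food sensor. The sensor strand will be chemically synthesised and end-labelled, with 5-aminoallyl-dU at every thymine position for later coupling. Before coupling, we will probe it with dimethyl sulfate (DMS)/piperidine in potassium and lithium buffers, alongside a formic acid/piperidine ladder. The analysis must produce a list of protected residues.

Bands shared by the ladder and DMS lanes will not automatically be scored as G. In enzymatically made aptamer DNA, aminoallyl-dU is cleaved in both reactions, giving guanine-like bands where thymine leaves gaps. Counting these as purines would displace all later assignments. Whether synthetic strands behave alike isn't established, so we will allow for such bands and check our material.

1. We will mark all modified positions on the sequence and prepare the ladder from the sensor strand itself.
2. We will take that strand and its thymine version through DMS/piperidine in lithium buffer and look in adjacent lanes for extra bands at substituted positions. We will compare patterns rather than exact heights on the gel, since the modification can shift mobility.
3. Guided by the sequence, we will assign ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU, without requiring a band at every modified site.

Bands at modified positions will be recorded separately. Only sensor-strand guanines that weaken in potassium relative to lithium will enter the protected list.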